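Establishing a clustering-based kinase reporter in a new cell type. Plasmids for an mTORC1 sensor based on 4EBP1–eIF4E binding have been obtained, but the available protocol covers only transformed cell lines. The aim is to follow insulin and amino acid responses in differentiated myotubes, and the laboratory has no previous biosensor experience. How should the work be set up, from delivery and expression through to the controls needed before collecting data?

I would make a stable myoblast pool by lentiviral transduction and then differentiate it, because myotubes transfect poorly. First sequence the plasmids and reproduce the Torin1 response in 293T cells to learn what real clusters look like. Then subclone into a doxycycline-inducible vector, since constant 4EBP1 or eIF4E overexpression may disturb differentiation. Adenovirus after fusion is a good alternative for primary cultures.

For C2C12, transduce at an MOI near 0.3, select, and differentiate near confluence in 2% horse serum for five to seven days on coated optical plastic. Titrate doxycycline from 10 to 500 ng/mL over the final 24 to 48 hours. Choose expression that is mostly diffuse when fed and clustered after Torin1, since clusters report inhibition.

For insulin, withdraw serum for four hours, then add 10 to 100 nM with amino acids present. For amino acids, withdraw them for one to two hours in dialysed serum, then restore them. Extend either withdrawal towards 12 hours if clusters are scarce. Both stimuli should dissolve clusters, but this can take hours. Image live at 37°C with CO2 every five minutes for 90 minutes, then hourly, measuring the clustered fraction of fluorescence in similarly bright myotubes.

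Before collecting data, run vehicle, 250 nM Torin1, and binding-defective (Y54A/L59A) and always-on reporters across three differentiations. For always-on, change all 4EBP1 serines and threonines to alanine, because T37A/T46A/S65A/T70A alone can still gain clusters when mTORC1 is inhibited. This may not hold in every system, so check that your control scores equally high with and without Torin1 in myotubes. Use Torin1-treated wild type as the maximum. Confirm responses with time-matched phospho-S6K and phospho-4EBP1 blots, and check that fusion and myotube diameter match untransduced cultures.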